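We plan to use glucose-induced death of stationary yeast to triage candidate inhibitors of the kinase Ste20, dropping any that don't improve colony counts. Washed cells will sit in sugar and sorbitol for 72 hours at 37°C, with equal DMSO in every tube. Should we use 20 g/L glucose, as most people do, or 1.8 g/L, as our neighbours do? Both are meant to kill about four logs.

**Accepted answer:** People will ask about solvent effects, but your matched DMSO covers those.

Notice instead that very different inputs give one output. Once an effect has stopped growing, you can often disable much of what produces it and see no change. Detergent strips the nuclear lining normally from some worm mutants with impaired loosening of that lining, possibly because partial loosening suffices. If abundant sugar likewise kills despite inhibited Ste20, you'll drop working compounds.

Indeed, the two doses aren't equally open to rescue. Even deleting STE20, worth nearly three logs at 1.8 g/L (10 mM), gives no clear protection at 20 g/L (110 mM). Follow your neighbours. Confirm by titration where your strain first reaches full killing, and screen there with the deletion as a control. Keep 20 g/L as a tougher comparison, never as sole grounds for rejection.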